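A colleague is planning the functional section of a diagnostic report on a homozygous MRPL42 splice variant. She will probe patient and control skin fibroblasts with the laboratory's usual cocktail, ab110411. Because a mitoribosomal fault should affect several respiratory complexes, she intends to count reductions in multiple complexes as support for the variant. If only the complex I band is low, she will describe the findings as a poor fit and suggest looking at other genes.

Her expectation of a combined deficiency is sound, but her decision rule could discard the causal variant. Partial MRPL42 loss in skin fibroblasts produces the very blot she would call a poor fit. NDUFB8 falls, while MT-CO2 looks normal despite deficient complex IV, and the cocktail has no other marker for that complex.

Two measurements belong in the first round of work. She should assay complex IV enzyme activity, and she should blot for COX4, a nuclear-encoded subunit that does fall in these cells. COX4 needs a separate channel or membrane because it lies near NDUFB8. Using the same lysates and linear-range exposures, she should normalize COX4 and MT-CO2 to total protein and compare their patient-to-control ratios.

Low NDUFB8, low COX4 and reduced complex IV activity would support the combined defect expected of this gene, even with a full-strength MT-CO2 band. Any interim report based on that band should call complex IV unresolved and leave the variant's standing unchanged. I would approve the plan with both measurements added and the poor-fit rule removed.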